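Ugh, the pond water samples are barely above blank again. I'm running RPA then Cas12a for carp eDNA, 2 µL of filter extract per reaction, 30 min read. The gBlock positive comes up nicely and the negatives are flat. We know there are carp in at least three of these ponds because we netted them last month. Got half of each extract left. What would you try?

My best bet is inhibition from humic material in the extracts, followed by too few carp copies in 2 µL. A clean gBlock tests neither, especially if it's concentrated.

Take two known carp ponds and run each extract neat and diluted 1:5, with and without about 100 gBlock copies. Run the same spike in water, plus a little carp tissue DNA if you can get it.

1. If the spike is suppressed in extract, or dilution improves the signal, it's inhibition. Put the extract through an inhibitor removal column, such as Zymo OneStep, testing a portion first.
2. If the spike is fine but unspiked samples stay low, you're probably short of copies. Use 5 to 10 µL of cleaned extract per 50 µL RPA, in triplicate, and read Cas12a for 60 minutes.
3. If the spike fails even in water, the RPA isn't sensitive enough. Run it separately for 30 minutes at 39 °C, mixing at four minutes, and screen other primers if needed.
4. If the gBlock works but tissue DNA doesn't, check the primers, guide and PAM against your carp's sequence.

Optimise on spikes and save about 10 µL of each extract for a published carp qPCR. If that is also negative without inhibition, resample, filtering 1 to 2 L from several spots near where the fish feed.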